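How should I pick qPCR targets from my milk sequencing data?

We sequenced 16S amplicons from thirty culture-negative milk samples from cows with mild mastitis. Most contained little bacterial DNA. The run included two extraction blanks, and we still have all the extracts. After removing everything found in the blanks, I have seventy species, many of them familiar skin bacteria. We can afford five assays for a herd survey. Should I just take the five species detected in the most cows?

Subtracting the blanks and ranking what remains is the usual route, but it leaves many contaminants in the ranking. Most reagent species occur at a copy or so per PCR, often less, so each tube receives a different handful. Two blanks catch only some. Being plausible on an udder is no help, since skin bacteria are common in reagents too.

Go back to the unsubtracted table and let each sample's main contaminant set its threshold.

1. Divide a blank extract into about five PCRs and confirm that they share a dominant contaminant. Dividing after amplification produces misleading agreement.
2. Delete clusters with fewer than about 50 reads.
3. Write down the five most abundant contaminants from each extraction control.
4. For each milk sample, find which of these has the largest share there. That share is C.
5. Keep species above C, even if they occur as minor members of a blank.
6. Flag species from 0.2 × C to C as likely, provided all blanks lack them. Discard anything lower. With C at 8%, the likely range is 1.6% to 8%.
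7. If a sample has no dominant contaminant, accept its species only when qPCR shows a substantial bacterial load. For weak samples without a consistent reference, repeat the PCR several times and keep reproducible species that controls don't explain.
8. Rank species by the number of cows with accepted detections, using likely detections as secondary support, and choose your assays.

The numerical settings rest on limited evidence. To tune them, express each taxon in your blank replicates relative to that replicate's top contaminant, and put the cutoff where sporadic taxa start multiplying sharply. Verify it with a diluted, staggered mock community, and revisit it with new reagent lots.

Expect to lose some real species present at just a few copies. You also cannot resolve a real organism that doubles as a dominant contaminant, or exclude bacteria picked up during milking or transferred between samples.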